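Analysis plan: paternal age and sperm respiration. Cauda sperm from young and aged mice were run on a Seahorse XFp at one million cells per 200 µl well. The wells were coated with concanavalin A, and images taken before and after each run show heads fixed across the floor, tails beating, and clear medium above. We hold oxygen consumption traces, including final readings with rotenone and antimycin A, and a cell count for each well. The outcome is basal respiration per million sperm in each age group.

Rates will be normalized to the number of sperm in the well.

That choice depends on where the cells sit during a reading. The lowered probe encloses about 2 µl at the bottom of the well. When sperm swim throughout 200 µl, only 1% occupy that space, so the assay needs about eight million cells and a denominator based on chamber volume. Our images show sperm bound to the floor at both ends of the run. They stay beneath the probe, so the conventional load and denominator apply. A volume correction would inflate our values 100-fold.

The analysis will proceed as follows.

1. We will correct for the blank wells and confirm that oxygen rebounds between readings.
2. We will average the stable baseline cycles and subtract the rate remaining after rotenone and antimycin A.
3. We will divide by the well's count in millions, giving pmol O₂/min per million sperm.
4. We will average replicate wells within each male and report the difference between age groups with a confidence interval, treating the mouse as the experimental unit.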